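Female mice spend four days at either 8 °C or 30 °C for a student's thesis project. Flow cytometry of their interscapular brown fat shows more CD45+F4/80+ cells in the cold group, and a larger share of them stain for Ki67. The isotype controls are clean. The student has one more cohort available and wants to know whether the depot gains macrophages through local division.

Most people would first compare Ki67 across the whole gate and call the increase macrophage proliferation.

**Question 1. Why could that be wrong?**

F4/80 also marks monocyte-derived dendritic cells, which expand in the cold. Their staining is real, so isotypes reveal nothing. Single-cell transcripts place cycling mainly in dendritic cells, although that evidence covers one depot and time point and lacks flow confirmation.

**Question 2. Could a minority dominate the reading?**

Yes. The pooled fraction is the sum of each subset's share multiplied by its cycling fraction. Suppose dendritic cells form 25% of the gate and cycle at 30%, while macrophages cycle at 2%. The gate reads 7.5% + 1.5% = 9%, and five-sixths of that comes from dendritic cells.

**Question 3. How should she use the last cohort?**

She should pulse with EdU for two hours on day four. After removing eosinophils and monocytes, she should gate CD64+MerTK+ macrophages, then CD11c+MHCII+ dendritic cells among the rest, and measure numbers and labelling in each. Only increased labelling in the macrophage gate supports her idea.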